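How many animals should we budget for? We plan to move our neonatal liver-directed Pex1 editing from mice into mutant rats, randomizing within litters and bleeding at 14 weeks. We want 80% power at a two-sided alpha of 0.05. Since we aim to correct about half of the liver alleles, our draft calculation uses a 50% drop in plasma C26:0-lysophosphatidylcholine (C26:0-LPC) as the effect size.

Your calculation converts the fraction of an organ repaired into the fall of a circulating compound. That holds only if the repaired step controls the compound's level. Each pool has its own sources and turnover, and where the true change is near zero, extra replicates won't deliver the effect you planned for.

For C26:0-LPC, 50% is probably far too hopeful, and you could end up with a convincing negative for a useful therapy. In liver-corrected Pex1 mice, expect roughly no reduction at this age in plasma or liver, even as total hepatic C26:0 and histology approach normal. This is unexplained, and rats may differ, so it needs checking.

Run a small pilot with treated, untreated and wild-type rats. Measure plasma phytanic and pristanic acids, which come from the diet and should be cleared by a corrected liver, along with hepatic C27 bile acid intermediates and total C26:0. Choose a primary endpoint that separates your controls, and calculate group size from its variance and the smallest rescue worth detecting. Don't simply substitute plasma total C26:0, which may fall only mildly. Keep C26:0-LPC as a secondary measurement in the same animals, provisionally predicting no change.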